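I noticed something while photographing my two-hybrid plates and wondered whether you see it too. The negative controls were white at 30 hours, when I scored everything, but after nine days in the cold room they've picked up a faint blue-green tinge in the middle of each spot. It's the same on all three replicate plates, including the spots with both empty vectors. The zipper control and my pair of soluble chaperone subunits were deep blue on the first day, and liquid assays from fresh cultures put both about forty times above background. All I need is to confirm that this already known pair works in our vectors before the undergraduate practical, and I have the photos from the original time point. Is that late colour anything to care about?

No, that faint late colour is normal. The reporter strain makes a little β-galactosidase even without an interaction, and the enzyme keeps slowly cleaving X-gal in the cold, so blue product builds up where the cells are thickest. Seeing it evenly across the replicates, including the empty vectors, is just what you'd expect from background.

White negatives at 30 hours and a fortyfold signal in liquid assays confirm that your pair works, so use the original photos and go ahead with the practical.

Have the students score at about the same time point. If their next session is a week later, photograph the plates for them before refrigerating, so nobody mistakes the tinge for a weak interaction.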